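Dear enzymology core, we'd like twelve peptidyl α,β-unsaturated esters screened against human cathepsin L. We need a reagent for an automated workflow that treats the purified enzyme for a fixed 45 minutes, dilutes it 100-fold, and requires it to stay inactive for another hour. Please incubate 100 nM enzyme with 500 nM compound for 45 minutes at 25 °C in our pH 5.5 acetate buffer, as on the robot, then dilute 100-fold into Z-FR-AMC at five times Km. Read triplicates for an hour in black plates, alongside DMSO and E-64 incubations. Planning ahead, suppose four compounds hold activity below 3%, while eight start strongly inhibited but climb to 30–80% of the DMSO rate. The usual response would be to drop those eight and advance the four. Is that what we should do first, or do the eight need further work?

The plate reports free AMC, so a steepening curve should mean that active enzyme is returning, but I would consider what else could produce that climb. Compound fluorescence is a poor candidate, since only 5 nM remains after dilution and it would mostly add an offset. Spontaneous substrate hydrolysis would show equally in the E-64 wells. The DMSO reference matters more, because 1 nM cathepsin L could consume much of the substrate within the hour, given a typical Km of a few micromolar. A steady residual rate would then appear to rise against a slowing control. That could change whether we call the behavior recovery, but the eight would still be turning over more substrate than the four against the same reference.

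Could the four be hiding active enzyme? At 5 nM they cannot absorb enough light to mask AMC. Enzyme dying during the incubation would also flatten the DMSO wells. A very tight reversible inhibitor could pass as an irreversible one, even with substrate at five times Km competing, but you need an hour of inactivity after this dilution, and either mechanism delivers that.

The best argument for keeping the eight is that these esters are Michael acceptors and may simply form their covalent bond slowly. Enzyme that was bound but not yet modified would be released on dilution, giving strong initial inhibition followed by partial recovery. A longer incubation or more compound might rescue some of them, and that would be worth testing if you were classifying mechanisms. Your robot allows a fixed 45 minutes, however, and the screen already matches its concentrations, buffer and temperature. Slow bond formation, reversible binding and decomposition in the buffer would all fail there just as they did here, and you would have four compounds that already work.

If the results come out as you describe, I am confident that you should drop the eight and advance the four. When calculating the percentages, use the initial linear DMSO slope as the reference. The eight need no further experiments for this purpose.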